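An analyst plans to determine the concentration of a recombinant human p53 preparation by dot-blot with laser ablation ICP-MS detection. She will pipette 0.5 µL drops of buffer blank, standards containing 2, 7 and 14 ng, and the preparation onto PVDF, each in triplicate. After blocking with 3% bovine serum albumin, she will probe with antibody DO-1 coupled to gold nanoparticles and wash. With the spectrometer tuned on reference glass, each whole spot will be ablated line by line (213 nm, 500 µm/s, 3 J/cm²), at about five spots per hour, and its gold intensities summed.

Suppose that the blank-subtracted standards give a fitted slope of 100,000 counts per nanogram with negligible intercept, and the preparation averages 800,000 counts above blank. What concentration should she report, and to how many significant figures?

The signal corresponds to 8.0 ng, within the calibrated range, and dividing by 0.5 µL gives 16 ng/µL.

Pipetting error or instrument drift could distort this if the preparation were affected very differently from the standards. Drops this small vary by roughly 5–10%, which triplicates reduce to about 3–6%, and any consistent volume bias cancels when standards are pipetted alike. Fifteen spots take about three hours, over which drift might be several percent. Together these suggest a rough uncertainty of 1–2 ng/µL, enough to rule out a third digit without undermining the estimate.

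She should report 16 ng/µL, to two significant figures, with the uncertainty from her replicates and calibration.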